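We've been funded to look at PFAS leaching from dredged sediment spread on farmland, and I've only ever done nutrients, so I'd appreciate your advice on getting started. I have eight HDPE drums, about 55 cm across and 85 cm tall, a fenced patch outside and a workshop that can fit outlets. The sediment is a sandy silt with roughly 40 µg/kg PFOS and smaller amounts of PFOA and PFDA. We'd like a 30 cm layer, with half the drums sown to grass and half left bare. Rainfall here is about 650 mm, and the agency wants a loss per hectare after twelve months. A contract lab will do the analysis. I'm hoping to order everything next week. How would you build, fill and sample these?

I'd build wick-drained lysimeters, with three grassed, three bare and two sediment-free blanks for rain and materials. Leave out the usual sand drainage bed, because drained sand holds PFOS at air-water interfaces. Each centimetre can delay it by very roughly 65 mm of drainage, so even 5 cm could hide most of your year's loss. If you need a bed, use minimal coarse gravel.

- Cut the drums to about 40 cm so the walls don't shelter the surface, then raise and insulate them.
- Spread cleaned fibreglass wick over each base, hanging 50 cm through the outlet, inside tubing, into a shaded 25 L HDPE container. Avoid PTFE tape and Viton. Have the lab check that PFOS keeps pace with a tracer when dripped slowly through a spare hanging wick, since a saturated test can miss retention.
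- Homogenise the sediment, sample it, and pack about 70 L per drum, moist but not saturated, in 5 cm lifts. Assign treatments randomly.
- Weigh drainage fortnightly and after storms, as each drum receives about 155 L of rain yearly. Freeze a fixed proportion, unfiltered, for monthly composites.
- Budget for about 100 analyses, with reporting limits near 1 ng/L.

For each drum, sum concentration times volume and divide by its 0.24 m² area. Each µg/m² equals 10 mg/ha. Extract the wicks and any gravel at the end, pore water included, and add what they retained.

This measures loss from the sediment itself. If the agency means loss below the roots, keep the drums tall and put 40 cm of farm soil underneath, so ask before cutting. Aim to start in early autumn, so the grass establishes before winter drainage.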